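Labelling measures the exposed portion of a target, which may be far less than the amount present. Clumps of huntingtin protein illustrate the difference. They can appear hollow with one antibody and solid with a second. The protein is there throughout, but the first antibody's site is probably less accessible in the core, for reasons still unknown.

Chemical labels have the same limitation. Proteins on a cell's surface are often measured by attaching biotin to their outward-facing lysines. Mouse TMC1 reaches the surface yet labels poorly, probably because those lysines are sheltered or tied up, while close relatives label well. In neither case does success with one pairing of probe and target vouch for another.

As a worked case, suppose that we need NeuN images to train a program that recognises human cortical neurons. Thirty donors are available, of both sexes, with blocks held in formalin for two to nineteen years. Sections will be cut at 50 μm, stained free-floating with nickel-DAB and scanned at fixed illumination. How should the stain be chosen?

The training labels will equate an available site with a neuron, across very different chemical histories. NeuN's epitope stands where TMC1's lysines did, and accumulated cross-links may shelter it. The program could then learn to treat real neurons in older blocks as background.

As with the clumps, changing antibody can help, but the choice requires evidence from equally old tissue. Of two monoclonals, rabbit ab177487 can lose nearly all staining by five years, while mouse ab104224 can retain it for twenty. Reports are not uniform, so verify ab104224 on the two-year and nineteen-year blocks. Retrieve in hot 10 mM citrate with 0.05% Tween 20, pH 6.0, for twenty minutes, and incubate at 1:5,000 for eighteen hours. Expect some fading, and settle one development time, around ten minutes, by watching both extremes.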